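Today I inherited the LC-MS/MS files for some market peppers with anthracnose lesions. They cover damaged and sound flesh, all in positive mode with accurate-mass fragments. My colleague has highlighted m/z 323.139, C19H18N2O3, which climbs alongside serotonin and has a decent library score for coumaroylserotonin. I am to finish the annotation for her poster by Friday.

What do I actually know about where the oxygens are? Nothing yet. These same clues can mislead in beer from Fusarium culmorum-infected malt, where this formula gives cinnamoyl at 131.050 and carries the extra oxygen on its amine. Peppers could well contain real coumaroylserotonin, so I'll let their acyl fragment decide.

If I see 147.044, subtraction leaves 176.095, fitting serotonin, and I'll spike in the standard to check retention. If I see 131.05 instead, the remainder is 192.09 and her name must go. I'd write "putative oxygenated cinnamoyl-serotonin derivative", leaving the oxygen positions open.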